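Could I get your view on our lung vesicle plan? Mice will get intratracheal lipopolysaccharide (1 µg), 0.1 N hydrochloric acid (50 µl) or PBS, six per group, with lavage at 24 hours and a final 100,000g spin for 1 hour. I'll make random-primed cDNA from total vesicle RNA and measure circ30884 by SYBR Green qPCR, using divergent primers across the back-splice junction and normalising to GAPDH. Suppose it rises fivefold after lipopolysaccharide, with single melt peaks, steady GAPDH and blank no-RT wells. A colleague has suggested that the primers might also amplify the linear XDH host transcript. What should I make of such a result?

For the fivefold rise to be false despite clean controls, the product would have to come from some other RNA-derived template, which no-RT wells cannot reveal. Linear XDH is the obvious candidate because inflammation can induce it. On linear cDNA, however, divergent primers point away from each other and cannot amplify exponentially. Shared sequence alone therefore creates no signal, and mispriming would usually give an additional or shifted melt peak.

A less visible route is template switching during reverse transcription, or trans-splicing, which could put a junction-like sequence into a linear molecule. To explain the result, such products would have to supply most of the induced signal. They are generally rare, and template switching would have to reproduce the expected junction closely enough to give the same single peak. That is unlikely here.

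The result should be read as a roughly fivefold increase in circ30884 relative to GAPDH in the lavage vesicle pellet after lipopolysaccharide. Sequencing the amplicon and showing RNase R resistance alongside loss of linear XDH would provide the usual confirmation of identity. A parallel rise in linear XDH would not undermine the finding, since greater host transcription can produce more of both RNAs.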